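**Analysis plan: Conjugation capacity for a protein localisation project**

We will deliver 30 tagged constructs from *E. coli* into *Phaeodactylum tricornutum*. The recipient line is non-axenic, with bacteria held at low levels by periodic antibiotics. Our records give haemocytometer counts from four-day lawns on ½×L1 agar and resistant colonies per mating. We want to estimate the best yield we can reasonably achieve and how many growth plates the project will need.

Extrapolating from those records would understate achievable colonies per growth plate about fourfold. Pre-growth with 5% LB approximately doubles both cell recovery and exconjugants per cell, despite light bacterial carriage.

We will therefore budget for four-day lawns on ½×L1 containing 5% LB. Because support for this is limited to one strain, we will include plain-agar lawns in the first batch, in triplicate. After inspecting for overgrowth, we will mate 10⁸ diatoms from each lawn under identical conditions. We will report cells per plate and colonies per cell separately, using their product to set plate numbers.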